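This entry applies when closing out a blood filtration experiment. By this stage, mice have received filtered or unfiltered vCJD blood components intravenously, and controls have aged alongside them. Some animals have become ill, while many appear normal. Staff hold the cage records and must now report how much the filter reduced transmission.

1. Fix cervical, thoracic and lumbar cord from every mouse, because healthy survivors can be infected.
2. Immunostain cord, brain and spleen for prion protein alongside routine blots, which miss spinal-only deposits. Count specific deposits as infection.
3. Mark unexplained neurological signs, or lesions exceeding those of aged controls, as suspected disease, because transmissible illness can lack detectable abnormal protein.
4. Report 1 − (filtered attack rate / unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. Shrinking protection suggests that disease is getting through in another form.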